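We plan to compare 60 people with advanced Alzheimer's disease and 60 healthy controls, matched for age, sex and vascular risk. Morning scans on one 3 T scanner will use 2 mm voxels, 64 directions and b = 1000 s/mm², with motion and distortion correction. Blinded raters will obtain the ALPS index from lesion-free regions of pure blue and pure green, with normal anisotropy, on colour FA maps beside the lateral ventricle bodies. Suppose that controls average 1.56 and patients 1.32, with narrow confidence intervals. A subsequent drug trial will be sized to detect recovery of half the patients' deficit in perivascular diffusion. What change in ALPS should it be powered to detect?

The observed difference is 1.56 − 1.32 = 0.24, and half of that is 0.12. Using 0.12 as the target assumes that the whole difference arises from perivascular diffusion, so that restoring this diffusion would close the gap.

Matching, morning scans, a single scanner, corrections and blinding deal reasonably with demographic and technical explanations. Narrow intervals make chance unlikely. None of these establishes which water produces the difference.

ALPS divides left–right diffusivity in projection and association fibres by diffusivity along the other axis perpendicular to each tract. It isolates a perivascular contribution only if the tissue itself is equally diffusive in those two directions, or has the same asymmetry in both groups. White matter need not satisfy either condition, since fibres fan unevenly and minor populations cross the main tract. Advanced Alzheimer's disease brings axonal degeneration and ventricular enlargement, both of which can change that geometry.

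Selecting pure blue and green regions with normal anisotropy does not remove the problem, because colour reports the principal direction, while ALPS depends on the two smaller diffusivities. For illustration, eigenvalues of 1.20, 0.70 and 0.45 × 10⁻³ mm²/s give an index of 1.56. Raising only the last to 0.53, as tissue damage might, gives 1.32. The colour direction is unchanged, and FA moves only from about 0.45 to 0.41. The entire deficit can thus appear in normal-looking tissue without any perivascular change.

Scale also counts against a purely perivascular reading. If these spaces occupy roughly 1% of a voxel, an approximate figure, their contribution at b = 1000 should be of order 0.01–0.03 × 10⁻³ mm²/s. Explaining the gap through the numerator in this example requires about 0.11 × 10⁻³ mm²/s.

These data therefore do not determine the ALPS change corresponding to half recovery of perivascular diffusion. A target of 0.12 represents half the total index gap and carries a substantial risk of underpowering the trial, since a fully effective drug might move ALPS much less. The trial should instead be sized on a perivascular measure validated independently of white matter structure.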